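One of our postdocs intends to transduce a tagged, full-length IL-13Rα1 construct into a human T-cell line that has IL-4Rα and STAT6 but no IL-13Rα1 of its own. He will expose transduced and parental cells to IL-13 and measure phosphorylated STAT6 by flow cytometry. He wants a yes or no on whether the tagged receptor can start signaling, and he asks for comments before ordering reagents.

Phosphorylated STAT6 (pSTAT6) can mislead when it stands in for something that happens later. A natural truncated IL-13Rα1, for instance, gives substantial pSTAT6 in a T-cell line while barely inducing the target gene IL4R. Anyone using the early signal to rank later responses needs to compare the two first.

Here, however, the question is whether the receptor can start signaling, and STAT6 phosphorylation is direct evidence of that. The answer would be the same whether subsequent gene induction proved strong or weak. He can run the experiment in the ordinary way.

1. Grow the parental and transduced cells under the same conditions, and confirm that both are healthy. Check expression of the construct through its tag, so that a negative result can be interpreted.
2. Split each line into an untreated sample and one receiving IL-13, for which 20 ng/mL is a reasonable choice. The untreated samples show each line's background, and the treated parental sample shows what the cytokine does without the construct.
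3. Fix all four samples at 30 minutes, keeping the timing equal because phosphorylation changes quickly.
4. Permeabilize the cells, stain for pSTAT6, and acquire every sample with the same cytometer settings, gating on intact single cells.
5. For each line, subtract the untreated median fluorescence from the treated median. Compare the rise in the transduced cells with any rise in the parental cells.
6. Repeat with independent cultures to confirm the result.

A reproducible, IL-13-dependent rise above the parental control means that the tagged receptor can initiate signaling, and he should report it in those terms. He needs no next-day culture or downstream marker to support that claim. The plan should go ahead as written.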